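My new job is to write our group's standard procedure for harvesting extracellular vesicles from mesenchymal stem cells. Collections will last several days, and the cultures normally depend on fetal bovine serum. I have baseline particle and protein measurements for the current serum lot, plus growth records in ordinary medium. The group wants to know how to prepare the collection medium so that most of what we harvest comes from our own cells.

My first instinct is to take whatever removes the most particles, which points to 100 kDa ultrafiltration. But the serum still has to feed the cells, and that membrane lets only a little over a tenth of the protein through. Much of the growth factor activity is lost too. Growth can slow at 5% and even 10% serum while viability looks reassuring.

Polyethylene glycol (PEG) precipitation removes nearly as many particles and keeps around half the protein, so I will start there.

1. I will make a sterile 50% w/v stock of PEG 6000.
2. I will bring the serum to 10% PEG. For a target percentage c, stock volume equals serum volume × c/(50 − c), so 200 mL takes 50 mL.
3. The mixture will stand overnight at 4°C.
4. I will centrifuge it at 1,500 × g for 30 minutes and discard the pellet.
5. The supernatant will be sterile-filtered and added to medium at 5%, which supplies 4% original serum and at most 0.5% PEG.

The check that matters most is proliferation. I will count cells over a full collection period beside untreated serum, allowing for that dilution. The recipe comes from a single laboratory and is supported only at 5%, so I cannot assume that it suits our cells.

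For every lot, I will divide percent particles removed by percent protein lost, expecting about two. If too many particles remain, I will try 10–16% PEG and take the lowest level that suffices, since more PEG costs more protein.

Cell-free medium will go through the whole procedure as well. Conditioned counts minus blank counts estimate yield, and their ratio indicates purity, although both include lipoproteins and aggregates. Functional assays will get this blank and a PEG-only control, because the effects of carryover on vesicles are unknown.

If a project cannot tolerate PEG, I will dilute serum to 25%, spin it at 120,000 × g for 18 hours, and accept more bovine background.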